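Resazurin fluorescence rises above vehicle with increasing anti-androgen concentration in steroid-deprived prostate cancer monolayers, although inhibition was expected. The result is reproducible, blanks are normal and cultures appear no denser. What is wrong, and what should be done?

Most likely the drug is raising resazurin reduction per cell without increasing cell number. Abiraterone acetate and enzalutamide can both do this in steroid-deprived monolayers within 48 hours, though the mechanism is uncertain. The assay reports metabolism, and steroid-deprived cells have little androgen-driven growth left to inhibit, so a modest metabolic shift can dominate. The effect needs cells, so blanks look normal.

Read a plate as usual, then fix it and count Hoechst-stained nuclei in the same wells, since a 20 to 30% difference is easy to miss by eye. At each dose, divide blank-subtracted fluorescence by the count, both as fractions of the stripped-serum vehicle. A ratio consistently above one means more reduction per cell.

- If counts are flat or lower, the rise is metabolic or reflects larger cells. Report it as increased reducing activity, and use nuclear counts or a DNA assay such as CyQUANT for cell number. MTT also relies on reduction and may share the problem. ATP tends to follow cell number here, making it a useful cross-check.
- If counts rise, suspect partial agonism. Hydroxyflutamide and cyproterone activate the T878A receptor in LNCaP cells, while other mutations do the same for bicalutamide or enzalutamide. A rise in PSA mRNA supports this, and the fix is another antagonist or cell line.
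- If the pattern follows plate position, suspect evaporation or uneven solvent. Randomise doses across inner wells and match DMSO throughout. Check too that your cell-free blanks include the top drug dose.

For the next run, deprive cells for 48 to 72 hours, then dose with and without 0.1 nM R1881 or 1 nM DHT for five to seven days, refreshing every two to three days. Androgen alone should increase counts and the antagonist should reverse that. If androgen does nothing, check the serum batch and the line's responsiveness.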